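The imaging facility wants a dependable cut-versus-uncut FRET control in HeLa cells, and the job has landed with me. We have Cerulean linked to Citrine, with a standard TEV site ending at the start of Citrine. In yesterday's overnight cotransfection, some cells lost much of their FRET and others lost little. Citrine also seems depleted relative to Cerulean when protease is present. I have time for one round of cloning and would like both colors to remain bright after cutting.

Most people would first swap the glycine after the cut for methionine, hoping to stabilize Citrine and trusting the in vitro tolerance tables. But my patchy response suggests that cleavage is already slow, probably because folded Citrine crowds the site. Methionine could push FRET almost back to the uncut level.

I will spend my cloning round on keeping glycine and adding a FLAG-containing charged spacer of roughly ten residues ahead of Citrine. That can solve both the poor cutting and the acceptor loss.

Meanwhile, I will get corrected efficiencies for individual cells and divide by the no-protease value to obtain R, my estimate of the fraction still intact. If a plasmid titration keeps lowering R, overnight expression has not finished the job. I will then test both constructs at one dose below saturation, where a difference can show.

The facility gets the new reporter if modest protease gives tightly clustered R values near zero and a calibrated Cerulean-to-Citrine ratio near one. Degradation is only a tentative explanation for the dim Citrine, so I will check it with a proteasome inhibitor.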